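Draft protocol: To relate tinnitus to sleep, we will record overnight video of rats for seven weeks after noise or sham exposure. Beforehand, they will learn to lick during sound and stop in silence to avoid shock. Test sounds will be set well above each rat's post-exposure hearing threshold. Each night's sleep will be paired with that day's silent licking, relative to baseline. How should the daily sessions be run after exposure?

Comments: Hearing loss might seem the main threat, but your sounds will remain clearly audible. The harder requirement is that a taught behavior must mean the same thing on every day of a long series.

Such behavior stays stable only while its consequences do. Remove a punishment, and the suppressed response gradually returns. It will be tempting to drop shock so that rats don't learn to treat tinnitus as silence, but even shams would then exceed baseline. Any gradual change in sleep could correlate with that drift and be credited to tinnitus.

Keep a limited shock throughout, which in this task steadies controls without abolishing tinnitus-like licking:

1. Find each rat's lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA.
2. By final training, punish no more than half of silent licks, sparing the first two seconds, with at most two shocks per preceding band and ten per session.
3. Take the cutoff from the upper limit of four stable sessions, and record baseline sleep under the same conditions.
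4. After exposure, change neither schedule nor current in either group, and confirm that shams stay within their cutoffs.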